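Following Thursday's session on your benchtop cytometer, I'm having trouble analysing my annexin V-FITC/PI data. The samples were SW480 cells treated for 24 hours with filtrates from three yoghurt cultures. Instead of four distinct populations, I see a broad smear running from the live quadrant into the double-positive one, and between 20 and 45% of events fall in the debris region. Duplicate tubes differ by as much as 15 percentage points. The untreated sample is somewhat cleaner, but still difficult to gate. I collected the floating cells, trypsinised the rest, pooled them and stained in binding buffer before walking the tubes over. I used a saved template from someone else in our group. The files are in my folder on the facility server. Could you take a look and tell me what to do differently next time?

I can't open your server files from here, but my best bet is harvesting damage, since even the untreated cells smear and duplicates disagree. I'd work through these in order:

1. Harvest more gently. Use subconfluent cells and Accutase or minimal trypsin, keep the floaters, and spin at 300 g for five minutes. Wash out any EDTA, because annexin binding needs calcium.
2. Replace the borrowed settings. FITC spillover into PI can produce that diagonal, so set voltages and compensation with unstained and single-stained SW480, including some heat-killed cells. Check that the debris gate isn't excluding shrunken cells, and gate out doublets.
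3. Stain at the facility. Allow 15 minutes in the dark, add PI shortly before running, and keep timing consistent, finishing within an hour.
4. Check filtrate acidity, which could explain the extra damage in treated samples. Include neutralised filtrate and pH-matched medium. If the cultures grew in MRS, which itself harms some lines at a few percent, titrate uninoculated broth on your SW480 and use a dose they tolerate, with a matched broth control.

For a quick diagnosis, run an annexin-only tube: if it rises into the double-positive quadrant, compensation is wrong. Then compare untreated cells harvested both ways, aiming for about 90% live. If gentle harvesting doesn't help, image a caspase-3/7 dye directly in the wells.

Expect some continuum even in good samples, as cells die asynchronously. Thursday's files can be recompensated if you ran single stains, but with that duplicate spread I'd repeat the experiment.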